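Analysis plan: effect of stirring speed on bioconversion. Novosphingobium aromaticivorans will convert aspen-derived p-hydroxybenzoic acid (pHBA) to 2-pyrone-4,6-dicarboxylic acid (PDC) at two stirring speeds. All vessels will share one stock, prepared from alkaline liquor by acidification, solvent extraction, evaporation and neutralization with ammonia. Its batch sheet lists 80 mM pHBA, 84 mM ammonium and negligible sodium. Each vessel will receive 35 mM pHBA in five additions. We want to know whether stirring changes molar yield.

The stock will be used as supplied, and yields will be compared directly.

Biomass feeds can depress yield when other acids are extracted with the substrate and consume extra base. A crude oil obtained at pH 2 can need about four ammonium ions per pHBA, in which case extraction near pH 5.5 and back-extraction into water would be warranted. Here the ratio is 84/80, or 1.05, which is almost that of the pure salt. The planned dose brings in about 37 mM ammonium, leaving ample room for pH control below the approximate 100 mM level where conversion starts to suffer. No repurification is planned.

For each vessel, yield will be calculated as moles of PDC formed divided by moles of pHBA fed, accounting for added volume and withdrawn samples. We will report the difference in mean yield between speeds with a confidence interval, treating independently run vessels as replicates. Additions will be timed to hold pHBA below 20 mM. Base consumption, residual pHBA and protocatechuate will be recorded as routine indicators of culture condition.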